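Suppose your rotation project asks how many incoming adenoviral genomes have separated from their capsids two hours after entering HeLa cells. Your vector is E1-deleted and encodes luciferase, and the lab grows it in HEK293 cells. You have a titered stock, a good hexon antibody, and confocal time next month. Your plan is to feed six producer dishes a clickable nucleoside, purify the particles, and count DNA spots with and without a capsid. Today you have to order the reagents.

If you order the familiar ethynyl deoxycytidine, EdC, you will probably harvest plenty of vector and see almost no genomes. HEK293 cells don't put useful amounts of it into adenoviral DNA, and opening capsids cannot expose an absent label.

So order vinyl deoxyuridine, VdU, together with acridine orange–6-methyl-tetrazine. You need that intercalating probe, because ordinary tetrazine dyes are likely to show nothing.

Before committing six dishes, titrate VdU up to 50 micromolar on HEK293 coverslips. Look for labeled replication compartments and acceptable infectious yield, against cultures without analog. Then add it at hour four and leave it through harvest, since late DNA is preferentially packaged.

Stick some purified particles to polylysine, fix, quench, and stain hexon in red. Give them fresh probe, 50 micromolar in PBS, for four hours at 37°C. What share of hexon spots exceeds the threshold set by unlabeled particles stained alike? That is your labeled fraction. Know it before you stain your fixed, permeabilized HeLa cells, or you will mistake unlabeled capsids for emptied ones.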